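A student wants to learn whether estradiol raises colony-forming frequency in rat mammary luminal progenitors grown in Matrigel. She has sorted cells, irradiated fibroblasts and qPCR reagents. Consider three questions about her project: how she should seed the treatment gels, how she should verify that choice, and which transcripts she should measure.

**How should she seed?** Densely, without fibroblasts. In normal human breast luminal progenitors, feeders raise the frequency themselves, hiding most of estradiol's roughly twofold effect.

**How should she verify it?** Labs' results differ, and rats might too. She should compare vehicle and estradiol with and without feeders at matched progenitor density. A higher baseline plus a smaller fold change signals masking.

**Which transcripts?** PGR, GREB1, H19 and ESR1 are worth trying together at 24 hours, perhaps also day seven. Given only flat PGR and TFF1, she should keep the culture.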